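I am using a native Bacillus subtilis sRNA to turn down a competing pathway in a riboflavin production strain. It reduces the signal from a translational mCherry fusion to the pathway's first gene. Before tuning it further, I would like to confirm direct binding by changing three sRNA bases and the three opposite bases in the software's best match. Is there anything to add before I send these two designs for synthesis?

Search for every match to that sRNA segment first, and order reporters compensated at each plausible site alone and at all together. Cover the whole leader and early coding region, with the best match masked and wobble pairing allowed. Two sites would mean six substitutions in the combined reporter.

Your sRNA edit disrupts every duplex using those bases, so a lone repair may give no rescue, while an untouched site may sustain wild-type repression. Compare both sRNAs with empty vector on every reporter, and look for swapped specificity before ruling binding out.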